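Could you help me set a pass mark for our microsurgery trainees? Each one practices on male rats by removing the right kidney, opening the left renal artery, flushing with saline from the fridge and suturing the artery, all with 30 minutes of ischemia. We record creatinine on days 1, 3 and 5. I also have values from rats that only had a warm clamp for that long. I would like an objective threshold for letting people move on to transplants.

Most people would start by requiring trainees to match or beat the warm-clamp values, reasoning that a cooled kidney has the advantage. That could fail good surgeons. Your warm clamp is a light injury, already improving by day 3, and cold saline can itself push creatinine higher and keep it elevated through day 5.

First, change the training flush to histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C. Cooling pays off only with a suitable fluid. HTK is less injurious and does best at that temperature, while saline remains similarly damaging at 15 °C.

Next, have your most experienced surgeon perform saline flushes, HTK flushes, unflushed arterial repairs and plain clamps, all with equal ischemia, plus shams. Collect creatinine and urea at baseline and on your usual days, with histology on days 3–5. This check matters because the evidence is slim, involves no actual transplants, and is not reproduced by every lab.

Finally, provided that shams stay normal and clamped rats recover, base the pass mark on that surgeon's HTK range. Do not require trainees to beat the clamp values, since even HTK is not known to do that.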